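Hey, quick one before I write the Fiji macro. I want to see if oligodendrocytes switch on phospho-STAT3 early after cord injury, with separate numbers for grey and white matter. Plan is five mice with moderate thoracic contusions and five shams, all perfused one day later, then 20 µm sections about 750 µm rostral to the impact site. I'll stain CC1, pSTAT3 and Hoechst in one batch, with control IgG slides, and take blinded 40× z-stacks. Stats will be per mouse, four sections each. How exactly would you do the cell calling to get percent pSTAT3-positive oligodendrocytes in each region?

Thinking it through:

The obvious macro segments nuclei, calls those surrounded by CC1 oligodendrocytes, and measures nuclear pSTAT3. Blinding, one staining batch and statistics per mouse cover the usual biases. At 750 µm rostral there may be some blood and damaged tissue, but control IgG should expose nonspecific signal, and z-stacks help separate overlapping cells.

I am less comfortable with CC1 meaning the same thing in injured and sham cord. The antibody recognises Quaking 7, which is abundant in oligodendrocytes but not exclusive to them, and astrocytes can be CC1 positive. Astrocytes also activate STAT3 strongly by one day after contusion. Even modest CC1 labelling in those cells would therefore look like oligodendrocytes switching on pSTAT3. The error could differ by region, since true oligodendrocytes make up a smaller share of grey matter glia. Control IgG would miss it because the binding is real, and shams lack the reactive cells.

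I cannot predict how large the contamination will be, but I think it is a serious risk that shape or brightness filters will not reliably remove. I would add SOX10 in a fourth channel before staining, preferring it to Olig2, which some astrocytes express.

For the macro, I would draw grey and white matter regions with pSTAT3 hidden, segment Hoechst nuclei in 3D, and discard those cut by the stack boundaries. I would call an oligodendrocyte only when its nucleus is SOX10 positive and a surrounding shell about 1 µm thick is CC1 positive. Then I would measure background-subtracted mean nuclear pSTAT3 against a fixed cutoff, such as the 99th percentile of control IgG nuclei. For each mouse and region, I would pool the four sections and report the pSTAT3-positive percentage of cells carrying both SOX10 and CC1.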